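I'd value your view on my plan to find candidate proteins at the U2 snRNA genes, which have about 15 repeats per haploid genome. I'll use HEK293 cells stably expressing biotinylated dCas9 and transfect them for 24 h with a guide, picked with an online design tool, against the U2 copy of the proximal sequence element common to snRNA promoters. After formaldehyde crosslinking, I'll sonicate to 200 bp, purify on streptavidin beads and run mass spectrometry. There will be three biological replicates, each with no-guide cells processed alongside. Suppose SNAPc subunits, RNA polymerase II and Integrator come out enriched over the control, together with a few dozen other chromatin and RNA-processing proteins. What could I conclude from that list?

Subtracting the no-guide sample removes bead binders, endogenous biotinylated proteins and much general dCas9 background. It cannot remove proteins from other sites reached by the guide. This matters because SNAPc, polymerase II and Integrator also occupy U1 and other snRNA genes, so their presence alone does not prove U2 specificity.

However, the proximal sequence element is a loose consensus. SNAPc tolerates differences between promoters, whereas stable dCas9 binding needs an adjacent PAM and good pairing, especially in the seed. A guide selected against the U2 sequence is unlikely to bind the U1 version well. Short seed matches elsewhere will attract some dCas9, but generally at low occupancy and with assorted neighbours. To dominate the enriched list, these sites would have to supply the same proteins in amounts rivalling about 15 perfectly matched copies per haploid genome. Scattered contaminants are much likelier than that.

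The samples also differ in guide loading and, unless the controls are mock-transfected, transfection stress. Those effects will not cancel exactly and could account for a few abundant RNA-binding proteins, but would hardly assemble a coherent set of snRNA gene machinery.

The list is therefore a reasonable set of candidates associated with the U2 promoter and nearby transcribed region, supported by recovery of the expected factors. It does not establish direct binding, function or exclusivity to U2. Testing the captured DNA by qPCR for U2, U1 and an unrelated locus would confirm the targeting, and priority candidates can then be validated by ChIP or a second guide.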